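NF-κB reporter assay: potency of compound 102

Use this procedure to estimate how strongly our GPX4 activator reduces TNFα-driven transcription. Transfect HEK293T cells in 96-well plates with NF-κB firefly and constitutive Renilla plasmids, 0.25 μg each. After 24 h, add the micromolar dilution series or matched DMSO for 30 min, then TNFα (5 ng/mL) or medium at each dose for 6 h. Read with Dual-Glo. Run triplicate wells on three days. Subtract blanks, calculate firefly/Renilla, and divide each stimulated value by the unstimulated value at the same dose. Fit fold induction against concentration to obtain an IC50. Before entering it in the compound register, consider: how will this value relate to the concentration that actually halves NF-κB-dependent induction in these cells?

A micromolar compound can inhibit or stabilise firefly luciferase, absorb emitted light or alter Renilla expression, and it remains in the well during a Dual-Glo reading. Any of these could distort a simple firefly/Renilla ratio. Here, however, stimulated and unstimulated wells receive the same dose, so proportional effects cancel. Even a halving of firefly activity leaves fold induction unchanged, provided the signals stay well above blank. DMSO, transfection reagent and medium addition are likewise matched.

That division could also hide real inhibition if the compound lowered basal NF-κB activity. A large shift would require the unstimulated signal to fall substantially alongside the stimulated one. Resting HEK293T cells have little pathway activity, and part of their reporter output is promoter leak, so a compound damping TNFα signalling should mainly affect the stimulated wells. The unstimulated dose series will show any exception.

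The fitted IC50 should therefore approximate the concentration that halves NF-κB-dependent induction, within ordinary assay variation, provided the curve descends towards a fold induction of one. It can be registered as the cellular reporter IC50 in HEK293T cells with 5 ng/mL TNFα for 6 h.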